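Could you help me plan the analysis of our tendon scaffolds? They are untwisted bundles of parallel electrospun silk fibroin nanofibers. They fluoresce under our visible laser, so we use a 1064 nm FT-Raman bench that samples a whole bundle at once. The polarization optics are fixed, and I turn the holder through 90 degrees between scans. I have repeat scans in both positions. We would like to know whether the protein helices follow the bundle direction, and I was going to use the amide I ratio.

Your answer will depend most on including the helical bands at 1266, 1241 and 1416 cm⁻¹. Silk can hold α- and 3₁-helices together. When aligned, they pull the amide I ratio in opposite directions, so a well-ordered scaffold could pass for a random one. The composition that erases the contrast in amide I does not erase it in amide III.

1. Confirm that both holder positions sample the same region at equal power and exposure. Do not normalize the scans individually.
2. Fit each pair together across 1150–1750 cm⁻¹, using Gaussian–Lorentzian peaks whose positions, widths and shapes are shared.
3. Build amide I from 1640 (coil), 1658 (helix), 1671 (β-sheet), and 1684 and 1698 cm⁻¹ (turns). Use about six amide III peaks, among them 1266 and 1241. Include 1416 and the peaks beside it.
4. Convert heights to P = (I∥ − I⊥)/(I∥ + I⊥), where parallel refers to the bundle axis.
5. Obtain errors from your repeats and about 15 refits, shifting initial positions and widths by ±5 cm⁻¹ and heights by 10%. See whether 1266 stays stable as neighboring widths change.
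6. Verify that coil gives about zero and that the β-sheet bands agree roughly in magnitude, with a negative sign in amide I.
7. Read the helical bands together. If 1658 is near zero but 1266 and 1416 are plainly polarized, conclude that the helices are oriented and probably of both types. Assuming axial alignment, positive amide I with negative amide III means that α dominates, and the reverse means that 3₁ does. Say "consistent with random" only when every helical band is near zero with little uncertainty. Leave other patterns undecided, especially a signal at 1241 alone, which aligned sheets can produce.

Rely on signs more than sizes, because these scans cannot disentangle helix proportions from degree of alignment. Two positions also presume symmetry about the bundle axis and can overlook some tilted arrangements. Support for the cancellation is still slim, so if you see its pattern, seek corroboration from polarized infrared near 1265 cm⁻¹ for orientation and solid-state ¹³C NMR for the two helix types.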